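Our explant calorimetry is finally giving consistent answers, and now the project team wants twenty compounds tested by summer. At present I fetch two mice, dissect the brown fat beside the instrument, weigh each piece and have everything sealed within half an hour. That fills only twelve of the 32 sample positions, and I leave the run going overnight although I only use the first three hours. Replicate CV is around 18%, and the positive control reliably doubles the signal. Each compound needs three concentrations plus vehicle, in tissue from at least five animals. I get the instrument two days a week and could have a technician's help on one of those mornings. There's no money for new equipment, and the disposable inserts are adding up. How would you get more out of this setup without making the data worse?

I'd fill all 32 positions from the same two mice by cutting smaller pieces and sharing controls. Sixteen pieces per mouse covers four compounds at three concentrations, three vehicles and one positive control. Twenty compounds in five animals each then takes 25 mice and 13 runs.

- Validate this first, since you'll need pieces of roughly 3 to 5 mg. Compare them at the longer loading time with fresh pieces of your usual size, and proceed if basal heat per milligram matches, the CV stays near 18% and the positive control still doubles the signal.
- You needn't seal within half an hour. Brown fat pieces can wait up to six hours at 37°C in high-glucose DMEM with stabilised glutamine, HEPES and 1% BSA. Avoid ice, which can halve basal heat while sparing stimulated output, making your positive control look deceptively good.
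- Stop after three hours and run twice on the technician's day, with them weighing and loading the morning plate. Three runs a week finishes in about five weeks, so allow eight with validation and repeats.
- Prepare dosing medium beforehand with matched solvent, and randomise pieces and positions so loading order can't mimic a drug effect.
- Keep inserts single-use, as lipophilic compounds can carry over. This design needs about 400, the same as giving each compound its own vehicle with no positive controls.

If small pieces are noisier, keep your current size and use four mice per run, holding the pieces warm as you go. Single pieces from five animals should reveal changes of around 35 to 40%, so retest hits and borderline compounds in duplicate. If the team agrees, screening the top concentration first would save the most inserts.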